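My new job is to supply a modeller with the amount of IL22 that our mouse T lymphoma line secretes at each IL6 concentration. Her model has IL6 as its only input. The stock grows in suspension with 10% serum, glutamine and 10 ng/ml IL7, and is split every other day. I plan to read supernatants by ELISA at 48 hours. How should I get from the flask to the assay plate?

The easy route is to dilute into more growth medium. But then the cells receive two signals while the model knows about one. Would fixing the second at one level excuse that? Only if their effects simply add. If one changes the cells' sensitivity to the other, the shape of the curve changes, and taking off a baseline won't restore it.

The unmodelled input here is IL7. She could end up fitting an exaggerated sensitivity to IL6 and predicting IL22 where there would be very little.

This is a real possibility, because maintenance doses of IL7 can synergize with submaximal IL6 in a mouse T cell line while the IL7-only wells stay nearly blank. I'll have to measure the size in ours.

So I'll wash thoroughly and make up both cells and cytokines without IL7. I'll plate IL6 at 0, 1, 10 and 50 ng/ml in quadruplicate, twice over, returning 10 ng/ml IL7 to one set. Every well gets a viable count at harvest, so that I can distinguish secretion from survival. If the deprived cells hold up, she gets their vehicle-subtracted IL22 per live cell as the IL6 curve, with the other set labelled as the response in IL7.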